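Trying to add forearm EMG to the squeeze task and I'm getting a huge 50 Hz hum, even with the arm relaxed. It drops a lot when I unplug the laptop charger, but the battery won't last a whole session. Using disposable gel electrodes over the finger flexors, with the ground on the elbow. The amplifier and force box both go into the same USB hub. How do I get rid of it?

The charger is most likely putting mains interference onto the laptop's ground, which reaches the amplifier through USB. I'd connect the amplifier directly to the laptop through a medical-grade USB isolator, checking that it supports the amplifier's data rate and power draw. Don't let a trigger cable to the force box bypass it. Until you've confirmed that the amplifier is isolated for human use, run on battery whenever anyone is wired up.

Poor electrode contact is the next suspect, because unequal impedances turn that interference into signal. Lightly abrade the skin, wipe with alcohol and let it dry, including at the elbow, which is a fine ground site. Use fresh electrodes about 2 cm apart along the muscle and give them five minutes to settle. Twist the leads together, tape them down and keep them away from power cables.

The force box may also add a ground path, through the hub or a metal handle. If so, give it a separate port and remove any mains supply to the hub.

To tell these apart, record ten seconds of relaxed arm on battery with only the amplifier connected, and note the 50 Hz peak. Then add the hub, the force box, a hand on the handle and the charger, one at a time. Hum in the first recording points to electrodes or leads, while a later jump identifies the route. Aim for a resting level of around 5 microvolts RMS or less.

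If hum persists, or you need to record this week, use a USB-C power bank that matches your laptop's wattage, provided it charges that way. One of 70 to 100 Wh typically adds a few hours. Otherwise, charge during breaks with the participant disconnected.

For any small remainder, a 20 to 450 Hz bandpass and a narrow 50 Hz notch offline are fine for amplitude measures. Check the raw trace for clipping first, since filtering can't repair that.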